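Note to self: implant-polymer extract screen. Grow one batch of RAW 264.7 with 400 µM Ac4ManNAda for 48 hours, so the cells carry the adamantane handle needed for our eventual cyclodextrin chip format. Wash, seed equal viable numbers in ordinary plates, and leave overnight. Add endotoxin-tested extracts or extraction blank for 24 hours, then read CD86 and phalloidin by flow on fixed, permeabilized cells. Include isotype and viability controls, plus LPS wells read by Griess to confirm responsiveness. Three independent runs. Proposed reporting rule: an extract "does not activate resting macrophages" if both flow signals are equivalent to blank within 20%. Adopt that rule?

The rule makes a claim about resting macrophages, yet every well, including the blank, would contain cells exposed for two days to 400 µM of a hydrophobic, peracetylated sugar analogue. That is a substantial dose. It is meant to remodel surface sialic acids, which help regulate macrophage signalling, and it may also impose metabolic stress. There is a real risk that labelling itself raises CD86 and F-actin. Washing and an overnight rest cannot be assumed to reverse this, particularly as the handle is intended to persist.

If the blank is already partly activated, an activating extract may add little to either signal and fall within 20%, producing a false reassurance. Equal viable seeding and viability controls address cell loss, isotypes address nonspecific staining, and endotoxin testing addresses contamination, but none reveals a shifted baseline. Three runs would reproduce the same shift. The LPS wells come closest, but Griess measures nitrite from inducible nitric oxide synthase, which can rise strongly even when CD86 and phalloidin have little room left to move. They could therefore pass while the two measurements that decide the result are insensitive.

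The labelled cells may prove to be fine, but this design cannot show it. Nor does this screen need them, since adamantane does no work in ordinary plates. Its effect on the cells matters for the eventual chip, whereas the present claim can be tested more directly, and two days sooner, without it.

Do not adopt the rule for the protocol as drafted. Run the screen on unlabelled cells, and put the LPS wells through the same CD86 and phalloidin readout. If LPS moves both signals clearly beyond the 20% margin, apply the equivalence rule and report no activation by those two markers at 24 hours. If either fails to move, treat that marker as uninformative and withhold the negative call for that run.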